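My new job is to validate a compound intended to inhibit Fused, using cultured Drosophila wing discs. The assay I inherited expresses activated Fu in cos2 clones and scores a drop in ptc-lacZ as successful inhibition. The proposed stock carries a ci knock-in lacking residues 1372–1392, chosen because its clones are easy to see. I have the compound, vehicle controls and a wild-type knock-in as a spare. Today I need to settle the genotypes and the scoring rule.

Before scoring an inhibitor, I need to know which way Fu pushes this reporter. The deletion removes S1382. Without Cos2, activated Fu strongly stimulates Ci with intact sites, but it does not stimulate variants missing a cluster and often inhibits them. Neither the retained sites nor a strong response with Cos2 would reassure me. A real inhibitor might leave these clones unchanged or even brighten them.

I will therefore use the wild-type knock-in as the sole Ci source, where Fu should roughly double activity. First I will test both alleles at matched dose in smo and smo cos2 clones, with and without activated Fu. I will divide clone intensity by untreated wild-type border intensity from the same experiment, subtract the value without added Fu, and test two-sided. Then I will ask whether the compound shrinks the wild-type Fu effect, staining full-length Ci to catch protein loss.

The reversal has thin support and no established cause, and its behavior under drug treatment is my inference. My vehicle controls must establish the direction in culture.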